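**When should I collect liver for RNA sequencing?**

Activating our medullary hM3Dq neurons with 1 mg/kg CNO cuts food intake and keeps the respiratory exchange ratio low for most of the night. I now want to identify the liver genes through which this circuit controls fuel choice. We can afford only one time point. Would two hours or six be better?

**Best answer**

Choose the dose before the time. At 1 mg/kg, these neurons may induce a torpor-like state, so you could end up sequencing the liver's response to cooling and suppressed metabolism. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, tracking hourly energy expenditure and body temperature at 0, 2 and 24 hours. Thresholds probably differ between circuits. Use the lowest dose that reduces intake and the exchange ratio while preserving expenditure and temperature, then time collection from that dose's trace. If none qualifies, you cannot attribute the genes specifically to fuel choice.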